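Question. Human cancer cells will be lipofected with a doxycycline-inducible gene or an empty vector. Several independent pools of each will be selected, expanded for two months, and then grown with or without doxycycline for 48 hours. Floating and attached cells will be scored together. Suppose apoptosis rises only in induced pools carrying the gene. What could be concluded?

Model answer. Doxycycline toxicity is the obvious objection, but the empty-vector pools receive the drug too.

The design also assesses cell health after introducing foreign material, and responses to a procedure can masquerade as biology. Even cold dissociation of tissue induces stress genes that sequencing then reports as native. Lipofection can similarly provoke caspase-dependent apoptosis, inflating death over the following days.

That artefact requires recent exposure, however. These cells are descendants grown for two months since the complexes were applied, and none is lipofected during the assay. The ordinary reading stands: inducing the gene promotes apoptosis in these cells at this expression level. Run the comparison as planned, with no caspase inhibitor to protect against transfection.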